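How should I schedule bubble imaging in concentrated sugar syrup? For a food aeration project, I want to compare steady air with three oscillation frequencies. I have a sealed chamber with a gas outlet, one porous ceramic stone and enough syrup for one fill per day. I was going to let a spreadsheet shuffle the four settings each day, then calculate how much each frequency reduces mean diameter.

Take steady flow out of the shuffle and put it first. Shuffling would usually place your control after an oscillatory run on the same stone and syrup.

That matters because steady bubbles can come out around a third smaller once a system has been oscillated, costing you half or more of the apparent benefit. This is known for imidazolium ionic liquids over sintered alumina in sealed cells. For syrup, treat it as a possibility worth a cheap precaution.

Begin each day with a clean, dry stone, and do not test the oscillator through it. Let steady bubble size level off and record it as B. Run your frequencies with the outlet air flow matched, and calculate (B − d)/B for each mean diameter d. Then repeat steady flow, note the minutes since switching, and give that reading its own column. It will show whether your baseline has moved.

Do not assume that a night's rest resets things, as recovery time is unsettled. Drain, wash and dry everything completely, and start the next day's frequencies only once you have reproduced B.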